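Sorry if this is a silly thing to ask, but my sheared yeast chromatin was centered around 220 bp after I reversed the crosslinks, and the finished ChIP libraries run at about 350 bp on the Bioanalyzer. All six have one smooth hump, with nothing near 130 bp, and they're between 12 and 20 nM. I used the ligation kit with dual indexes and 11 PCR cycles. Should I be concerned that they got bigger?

No, that's just the size they should be. Dual-indexed Illumina adapters add roughly 135 to 140 bp in total, so 220 bp fragments should give libraries of about 350 to 360 bp.

The rest looks good too. Adapter dimers would run at around 130 to 150 bp, and overamplification usually shows up as a second, larger hump, and you have neither. Eleven cycles is ordinary for ChIP, and 12 to 20 nM is plenty for sequencing.

Go ahead and dilute all six to the concentration your facility requests, often 4 to 10 nM, in 10 mM Tris at pH 8 to 8.5, then pool equal volumes after checking that each has a distinct index pair. If your concentrations came only from the Bioanalyzer, library qPCR or Qubit will help balance the pool. Use the full 350 bp when converting mass to molarity, but the insert size of about 220 bp if analysis software asks for fragment length.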